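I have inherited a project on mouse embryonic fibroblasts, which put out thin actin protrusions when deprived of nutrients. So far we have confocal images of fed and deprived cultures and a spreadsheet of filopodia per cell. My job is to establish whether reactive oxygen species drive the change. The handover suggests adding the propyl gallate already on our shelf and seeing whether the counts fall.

I need to consider what that reagent produces. At 20 µM it increases filopodia in starved U2OS cells, probably by mimicking superoxide dismutase. Superoxide outside the cell crosses membranes poorly, whereas the resulting H₂O₂ enters and signals. If fibroblasts behave similarly, waiting for counts to fall would make me reject a real dependence. Tempol could share the problem, so catalase will be my main test.

1. I will label actin with LifeAct, since fascin overexpression can inflate counts, and leave out antioxidant antifades, which can suppress the response.
2. I will find an effective, nontoxic H₂O₂ dose and confirm that my catalase blocks it. The U2OS doses, 0.2 mM H₂O₂ and 60 µg/mL catalase, are starting points.
3. After two rinses, I will starve cells for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. This removes serum too, so I need a glucose add-back control.
4. I will starve parallel dishes with active catalase, heat-inactivated catalase or no enzyme.
5. I will keep fed cells for two hours with and without H₂O₂.
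6. I will try 20 µM propyl gallate on fed cells, starved cells and starved cells with catalase, matching the ethanol.
7. I will score number and length separately. From each independent experiment's mean counts, I will calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed).

Suppression by catalase together with induction by H₂O₂ would support mediation by an extracellular pool, since the enzyme stays outside. A propyl gallate increase that catalase cancels would strengthen the case. If catalase does nothing, intracellular oxidants remain possible.

The evidence comes from one cell line at single doses, so I must measure any enhancement myself. The dismutase explanation is inferred, and propyl gallate oxidizing in the medium might also supply H₂O₂.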